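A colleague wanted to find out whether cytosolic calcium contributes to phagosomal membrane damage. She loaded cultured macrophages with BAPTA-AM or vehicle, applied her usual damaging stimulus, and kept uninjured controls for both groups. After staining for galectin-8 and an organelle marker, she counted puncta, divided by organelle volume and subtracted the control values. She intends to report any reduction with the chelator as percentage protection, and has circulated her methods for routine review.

This analysis cannot establish protection, because the treatment can remove the marker from membranes that remain damaged. Galectin-8 binds glycans without Ca²⁺, but its recruitment in cells can require fast, local Ca²⁺ leakage. BAPTA-AM can therefore erase nearly all the puncta while damage persists or worsens. Volume correction and background subtraction cannot recover them, and good staining in vehicle cells says nothing about recruitment under chelation.

The essential change is to measure damage with galectin-3, whose recruitment survives chelation. She should run vehicle, BAPTA-AM and an equal concentration of the slower chelator EGTA-AM, each with and without injury, and stain galectin-3, galectin-8 and the organelle marker together. A pilot should identify a dose and time that give a clear, unsaturated galectin-3 response with vehicle.

Each channel must be segmented independently, since looking inside galectin-8 masks would discard the very compartments at issue. She should count galectin-3-only, galectin-8-only and double-positive compartments. The damage score D is all galectin-3-positive compartments per cell, or their fraction of the total if organelle numbers differ. For each arm, she should calculate ΔD = mean D(injured) − mean D(uninjured), then compare arms paired by independent experiment. Galectin-8 should be reported separately, including the fraction of galectin-3-positive compartments carrying it. A pooled score would retain the bias.

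If galectin-8 drops while galectin-3 holds or rises, failed recruitment is the likely explanation. A rise in galectin-3 could reflect more injury or less repair. If both drop, she should confirm protection by measuring release of preloaded dextran, which needs no protein recruitment. That assay is also needed for small lesions, because galectin-3 favours extensive damage. LysoTracker is less convincing because it also responds to pH.

The mechanism of this Ca²⁺ dependence is unknown, and off-target chelator effects remain possible, so her conclusions should rest on her own co-staining.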